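An immunologist might assume that a sensor carrying extra RNA still holds its usual viral catch. Yet a RIG-I mutant that cannot shed host RNA comes out of infected cells with more RNA and almost no stimulatory material, probably because host molecules have taken the viral ones' places.

Transcript-scoring software shows a similar pattern. It divides sequencing reads among assembled sequences, so an accurate sequence can rank last when a longer one collects its reads. In each case, one party's gain is another's loss.

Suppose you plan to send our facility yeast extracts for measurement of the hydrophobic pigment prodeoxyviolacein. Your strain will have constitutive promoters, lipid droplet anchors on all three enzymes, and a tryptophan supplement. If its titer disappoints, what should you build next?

Your constructs share one destination, and limited space lets unhelpful occupants exclude helpful ones. Like the viral RNA or the accurate sequence, your best fusion may be losing out, making anchoring look worthless.

Multiple anchors can produce much less than the best single anchor, probably because droplet surface runs short. Experience varies between labs, so we recommend testing this directly. Return two enzymes to the cytosol and anchor only the last, which has the most hydrophobic substrate. Send us both its inward and cytosol-facing versions, the unanchored parent, and a strain with only the first enzyme anchored, facing the cytosol. If you later combine fusions that helped, include the best single fusion in the same batch as the standard to beat.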